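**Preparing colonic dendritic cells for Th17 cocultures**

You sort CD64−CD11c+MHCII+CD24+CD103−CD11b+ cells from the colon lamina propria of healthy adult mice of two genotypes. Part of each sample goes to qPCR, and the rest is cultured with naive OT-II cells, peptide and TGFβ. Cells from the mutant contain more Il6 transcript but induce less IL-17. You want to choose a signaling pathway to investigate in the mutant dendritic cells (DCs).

**Possible cause:** The sorted samples may contain different proportions of macrophages. Roughly 30% of this gate is CD14+, comprising real DCs and atypical macrophages that lack CD64, F4/80, CD88 and CX3CR1. These macrophages are rich in Il6 and induce Th17 cells poorly, so an excess could explain both readings.

**Remedy:** Sort again with CD14 and CD26 together before choosing a pathway. Dumping CD14+ cells would discard a Th17-inducing DC subset.

1. Take matching colon regions, exclude Ly6C+, CD64+ and CD88+ cells, and draw your usual gate.
2. Plot CD14 against CD26, setting boundaries with staining controls, CD103+ DCs (CD14−CD26+) and conventional macrophages (CD14+CD26−).
3. Collect CD14−CD26+ DCs, CD14+CD26+ DCs and CD14+CD26− macrophages separately, recording their proportions in each mouse.
4. Repeat both assays with equal cell numbers.

**Interpretation:** A difference that persists within a DC subset justifies pathway work. One that disappears points to sample composition. These identities rest on one laboratory's steady-state work, so confirm that your macrophage fraction is vacuolated and readily ingests zymosan.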